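A lipid phase diagram is meant to tell you at what pressure a membrane will stiffen into a gel. I read that it serves for empty nanodiscs, tiny patches of bilayer, but predicts gel too soon once a protein is embedded, probably because lipids touching the protein stay disordered.

My other reading concerned stripping sulfur from sediment extracts with copper. Fine powder destroys certain pesticides, so people expect coarse granules to do likewise. Yet in solvent, activated and rinsed granules largely spare them, probably through having less surface. Both predictions describe the material they came from better than the one in hand.

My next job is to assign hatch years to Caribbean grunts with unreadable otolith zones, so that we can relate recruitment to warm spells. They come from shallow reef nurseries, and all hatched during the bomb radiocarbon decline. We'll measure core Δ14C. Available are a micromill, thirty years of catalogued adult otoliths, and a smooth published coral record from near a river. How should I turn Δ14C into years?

The easy conversion would again take a relationship from one material and impose it on another, with the source's quirks included. Coral stands where the empty discs and powder stood. The likeness is only logical, so neither reading tells me the direction. But if the coral is higher than the fish, it falls to any given value later. My grunts would seem too young, and I could credit their recruitment to the wrong summers.

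I can't argue that runoff must make it low. Even a tightly fitting coral near a river can exceed regional otoliths by around 5‰, or roughly two years.

So I'll start with the catalogue: 25 to 30 otoliths spread over sites and capture years, milled about 0.2 mm deep along the ridges beside the sulcus. I'll regress their Δ14C on the midpoint of formation, compare slope and level with the coral, and take hatch years from the otolith line. Its prediction intervals will span several years, so I'll test only prolonged warm spells.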